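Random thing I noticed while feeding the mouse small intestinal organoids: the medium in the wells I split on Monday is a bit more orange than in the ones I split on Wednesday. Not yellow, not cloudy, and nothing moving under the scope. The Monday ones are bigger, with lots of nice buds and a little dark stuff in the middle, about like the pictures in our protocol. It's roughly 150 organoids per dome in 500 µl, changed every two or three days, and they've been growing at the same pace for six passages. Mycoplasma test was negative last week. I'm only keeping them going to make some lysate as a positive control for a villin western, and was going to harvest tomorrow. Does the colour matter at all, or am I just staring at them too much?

The colour is fine. Monday's organoids have had two more days to grow, so they make more acid and nudge the phenol red towards orange. The dark centres are just shed cells collecting in the lumen, as they should. Feed as usual, and only bring a feed or split forward if the medium starts going yellow overnight.

Go ahead and harvest tomorrow. Big, budded organoids should give you plenty of villin, at about 93 kDa, and pooling three or four domes should cover several lanes. Get rid of the matrix first, with 30 to 60 minutes in cell recovery solution on ice and a couple of cold PBS washes, because it inflates the protein assay. Then lyse in a small volume of RIPA with protease inhibitors and freeze in aliquots.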